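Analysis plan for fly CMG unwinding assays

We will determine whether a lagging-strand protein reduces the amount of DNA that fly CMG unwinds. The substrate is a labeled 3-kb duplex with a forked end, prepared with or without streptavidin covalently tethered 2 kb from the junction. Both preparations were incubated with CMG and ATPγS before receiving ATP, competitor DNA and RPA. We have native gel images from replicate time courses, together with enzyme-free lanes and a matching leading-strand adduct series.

We will compare the substrates directly, using the existing reactions. Attaching a protein ahead of CMG confounds yield when it sits close enough to a short fork's junction to interfere with loading, and spontaneous loss matters when it is held only through biotin. Here the protein is covalently fixed 2 kb away. It can neither crowd the loading site nor dissociate, so no reordered reactions or biotin challenges are needed.

For every lane, we will calculate F as product signal divided by the sum of product and substrate signals. We will correct for background as (F − F0)/(1 − F0), where F0 comes from the corresponding enzyme-free lane. We will plot each replicate against time and report plateaus and half-rise times with their uncertainty.

Matching curves will indicate passage without a resolvable pause, provided that the leading-strand adduct inhibits as expected. A later rise or lower plateau will be attributed to events after loading. We will describe any delay as steric only if the adduct does not also stabilize the surrounding duplex.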